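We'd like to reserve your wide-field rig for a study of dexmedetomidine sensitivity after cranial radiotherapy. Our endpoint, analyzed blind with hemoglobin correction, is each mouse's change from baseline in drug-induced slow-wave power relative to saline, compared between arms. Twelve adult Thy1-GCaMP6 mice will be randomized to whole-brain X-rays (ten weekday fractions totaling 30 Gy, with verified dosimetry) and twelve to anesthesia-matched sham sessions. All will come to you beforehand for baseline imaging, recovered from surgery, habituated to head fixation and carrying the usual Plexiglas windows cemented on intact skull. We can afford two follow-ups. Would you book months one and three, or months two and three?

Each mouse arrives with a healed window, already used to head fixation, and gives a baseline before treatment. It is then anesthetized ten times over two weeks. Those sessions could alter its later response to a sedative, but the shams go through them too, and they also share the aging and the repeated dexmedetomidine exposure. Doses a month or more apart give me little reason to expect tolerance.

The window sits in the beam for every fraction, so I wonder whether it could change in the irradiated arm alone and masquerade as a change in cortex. Baseline and sham windows receive no dose, so neither would account for that. The saline reference helps with uniform dimming, but less so if weak slow waves sink into noise. Acrylic by itself withstands much more than 30 Gy, yet I cannot reason from that to how plastic, cement and living skull fare together.

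Here I have to lean on an empirical point, which is that cemented Plexiglas windows can deteriorate optically with this kind of regimen. Support for it is thin, with no established mechanism or magnitude. Following vessel sharpness and raw fluorescence in a few irradiated and sham mice would show whether yours do, but changing the order of procedures avoids exposing the windows at all.

I would book months one and three, to separate early from lasting effects, with the windows implanted after treatment. Operate on both arms roughly seven to fourteen days after the final session, treating that interval as a practical suggestion, then allow recovery and a week of habituation. You give up the baseline, and the endpoint becomes the drug response relative to saline, compared between randomized arms.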